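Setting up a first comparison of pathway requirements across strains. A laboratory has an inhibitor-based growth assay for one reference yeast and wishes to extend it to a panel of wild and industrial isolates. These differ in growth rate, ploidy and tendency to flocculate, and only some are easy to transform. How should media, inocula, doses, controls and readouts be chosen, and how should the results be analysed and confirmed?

Run a full dose response for every strain, score growth relative to its own untreated control, and confirm the extremes genetically. Pilot with the reference and about six diverse isolates, because the main difficulty is separating pathway requirement from differences in drug uptake and efflux.

Use one batch of a medium that supports every strain, usually synthetic complete with 2% glucose, buffered if the inhibitor is pH sensitive. Check that it doesn't supply a product that bypasses the pathway. Grow fresh precultures to exponential phase and inoculate at an OD600 of about 0.02. Disperse flocculent strains in 10 to 50 mM EDTA and wash before measuring, treating all strains alike.

Test eight to ten threefold dilutions centred on the reference IC50, with solvent constant at 1% or less. Put blanks, vehicle controls and the reference on every plate, randomise positions, and fill edge wells with medium. Include an unrelated inhibitor to reveal general drug resistance, and run three independent cultures on different days.

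Read OD every 15 minutes for 24 to 48 hours at a temperature all strains tolerate, typically 25 to 30 °C. Use growth rate as the main readout, since a fixed endpoint confounds sensitivity with growth speed. If flocculation makes the curves erratic, move the panel to colony size or spot dilutions on agar. Recheck apparently tolerant strains and their mutants in shaken flasks, since an advantage on agar may disappear in liquid.

Fit both IC50 and maximal inhibition, with confidence intervals and day as a blocking factor. A shifted curve often reflects drug access or target affinity, whereas a plateau of continued growth despite target inhibition suggests lower requirement. Check whether either tracks ploidy, growth rate or ancestry.

Confirm with a chemically distinct inhibitor and a direct marker of pathway activity, and sequence the target in outliers. Two inhibitors can both fall short in one strain at doses that stop its relatives, so even matching weak responses are probably a lower bound on requirement. In transformable strains from both extremes, delete the gene using CRISPR and dominant markers, verifying that every copy is gone, or deplete it conditionally if essential. An untreated mutant that grows worse than its treated parent suggests incomplete inhibition, so rank requirement by each mutant's defect relative to its untreated parent. For the remainder, report inhibitor sensitivity unless you have shown that the pathway is actually off.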